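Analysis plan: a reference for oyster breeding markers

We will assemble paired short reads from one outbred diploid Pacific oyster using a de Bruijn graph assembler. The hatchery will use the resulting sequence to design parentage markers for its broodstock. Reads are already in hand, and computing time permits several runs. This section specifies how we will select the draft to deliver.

Ordinarily one would assemble once and discard short contigs, but that can disguise a shattered heterozygous assembly, which may be about half again too long yet incomplete. Because one small parameter change can trigger this, we will try adjacent settings. For each, we will map reads back, remove duplicates, and measure depth and SNPs per base against expectations from the raw k-mer spectrum. Low values with surplus length will indicate separated alleles, while locally high values will flag merged copies. We will deliver a contiguous draft matching the expected size and heterozygosity.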